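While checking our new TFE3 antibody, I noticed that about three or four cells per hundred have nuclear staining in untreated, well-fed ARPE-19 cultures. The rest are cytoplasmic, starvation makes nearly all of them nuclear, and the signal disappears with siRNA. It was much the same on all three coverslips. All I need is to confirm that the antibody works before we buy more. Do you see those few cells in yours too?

I don't have cultures of my own to compare, but a few percent of cells with nuclear TFE3 is normal in fed cultures. TFE3 continually shuttles in and out of the nucleus, and at any moment a few cells will have lower mTORC1 activity or be mildly stressed.

Your antibody works for immunofluorescence. The staining is cytoplasmic in fed cells, moves into the nucleus on starvation and disappears with siRNA, which is the evidence you need. Go ahead and order more, and ask for the same lot if it's polyclonal.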